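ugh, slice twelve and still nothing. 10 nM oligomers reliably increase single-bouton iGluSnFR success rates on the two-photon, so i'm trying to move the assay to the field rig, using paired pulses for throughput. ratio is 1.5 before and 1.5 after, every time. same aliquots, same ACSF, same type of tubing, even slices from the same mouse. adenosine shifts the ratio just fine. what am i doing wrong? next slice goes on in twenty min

Possibly nothing. My best bet is that paired-pulse ratio is missing the effect, so trust your imaging. At CA3-CA1 synapses, oligomers may desensitize AMPA receptors at rest. The first pulse would then add little desensitization, biasing the ratio upward and hiding increased release. This is uncertain and may not hold in your slices, so test it.

The ratio can also miss changes in a subset of boutons, or newly recruited release sites. Adenosine only shows that you can detect decreased release.

For this slice, block desensitization with 100 µM cyclothiazide throughout, allowing at least ten minutes to stabilize. Record at your imaging depth, at 30 to 40% of maximum, with 25 and 50 ms pairs every 20 to 30 seconds, watching for population spikes. Take 15 minutes of baseline and apply oligomers for 30 to 40 minutes. A falling ratio with a growing first response supports increased release.

Cyclothiazide can itself alter release and shift the ratio either way, so follow with time-matched vehicle slices with and without it. If it doesn't raise the control ratio, your data don't support masking.

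Meanwhile, plot first-response slope and fiber volley against time for your existing twelve.

1. If the slope rose with a steady volley, the oligomers are probably working. Use slope as your throughput readout, with vehicle controls, and let imaging establish that the effect is presynaptic.
2. If the slope is flat and cyclothiazide reveals nothing, suspect delivery. Longer or newer tubing can lose much of a 10 nM dose, and an interface chamber slows access. Shorten the line, use a polypropylene reservoir and add peptide to pregassed ACSF just before use, bubbling gently.
3. If fixing delivery doesn't help, the population effect may be too small, or you may be sampling different synapses. Match the pathway, temperature and stimulation rate to the imaging experiments.

Finish the recording by raising calcium modestly, say from 2 to 2.5 mM. If the slope grows but the ratio stays put, the ratio can't report a modest increase in release.

If the oligomers still do nothing, collect the chamber outflow from a cyclothiazide-free run before the calcium step, regas it and test it on the two-photon today. Inactive outflow points to peptide loss. Active outflow points to penetration or assay sensitivity, and I'd then get throughput by imaging more boutons per slice.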